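Yeast fails to grow on guanidine, guanidine inhibits the chaperone Hsp104, and so yeast must need Hsp104. That inference is wrong. At room temperature the customary dose can be toxic in its own right, possibly through sterol synthesis, while yeast can grow without the gene. A chemical's effects extend beyond our reason for adding it.

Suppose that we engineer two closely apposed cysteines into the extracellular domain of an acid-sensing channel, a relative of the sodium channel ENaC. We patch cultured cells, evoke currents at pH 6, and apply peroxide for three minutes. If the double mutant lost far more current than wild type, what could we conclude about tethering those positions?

Again one treatment stands for one molecular event, although anything else it damages enters the same measurement. Peroxide is our guanidine, the tether is its intended action, and injury to either new cysteine would be its toxicity. Wild type cannot reveal that injury, so we might exaggerate how much the tether matters. So far we could claim only peroxide sensitivity.

At one site in mouse ENaC, peroxide inhibits strongly through a lone engineered cysteine, and DTT fails to restore the current. For our channel this is a suspicion, which we test by giving both single mutants peroxide and then 10 mM DTT. We should also try 1 µM copper sulfate for about 40 seconds, which links that ENaC pair while sparing the controls. If our wild type and singles tolerate it, measure the link by the copper inhibition that outlasts washing and yields to DTT.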